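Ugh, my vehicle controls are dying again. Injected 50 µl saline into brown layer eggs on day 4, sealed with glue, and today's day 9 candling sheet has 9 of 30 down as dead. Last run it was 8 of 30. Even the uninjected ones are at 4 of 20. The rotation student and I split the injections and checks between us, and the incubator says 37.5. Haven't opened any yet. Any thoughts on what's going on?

Open the eggs scored dead today, before changing anything. Brown shells are hard to candle, so some may be alive or infertile. And 30% against 20% uninjected is well within chance at these numbers, so my bet is on a background problem, with injection perhaps adding a little.

No development, or death before day 4, points to fertility or storage. Use eggs under a week old, stored at about 15 °C, and assign only those with visible vessels on day 4 to any group. Live embryos mean a scoring problem, so use a brighter lamp in full darkness. It's worth both of you recandling independently before opening, with a few live eggs mixed in.

Deaths at day 4 to 5, especially with bleeding or leaked yolk, suggest injection injury. Split both runs by who injected and who scored, mark the air cell, and use a needle depth stop and warm saline. Cloudy or smelly contents mean contamination, calling for fresh sterile saline, new needles and an ethanol wipe.

Deaths at mixed ages in both groups suggest the incubator. Check that 37.5 with an independent thermometer at egg height, along with turning and 50 to 55% humidity.

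If it's still unclear, compare untouched, drilled and sealed, and injected eggs, balanced across operators. If sealing alone hurts, swap the glue for tape or paraffin wax.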